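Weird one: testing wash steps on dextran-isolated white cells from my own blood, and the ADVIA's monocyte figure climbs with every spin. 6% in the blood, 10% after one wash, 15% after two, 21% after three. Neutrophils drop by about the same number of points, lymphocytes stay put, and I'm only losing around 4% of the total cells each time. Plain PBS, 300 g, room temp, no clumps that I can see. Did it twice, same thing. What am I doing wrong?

Probably nothing. Most likely the ADVIA is calling some of your neutrophils monocytes. It classifies by size and peroxidase staining, and even gentle isolation makes neutrophils release myeloperoxidase, so they stain more weakly and drift into the monocyte region. Losing 12% of the cells could only take monocytes from 6% to about 7%, so the rise can't be real enrichment.

Make a stained cytospin before and after washing and count 200 cells. If monocytes stay near 6%, that settles it. The perox plot should also show the neutrophil cloud sliding left, while the baso plot, which reads nuclear features, stays put.

For isolated cells, use the ADVIA's baso channel for total counts and disregard the automated differential, even if it's unflagged. Take the differential from cytospins or, for more precise monocyte figures, CD14/CD15 flow staining. Record your baseline on whole blood before adding dextran.

Gentler handling may reduce the drift, but don't count on removing it. Use cold, calcium- and magnesium-free PBS with 0.5% BSA and 2 mM EDTA, spin at 200 to 250 g, resuspend gently and wash as few times as you can.

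Two controls will show whether anything else contributes:

- Leave one aliquot unspun for the same period to check the effect of time alone.
- Resuspend a washed aliquot in your own cell-free plasma and rerun it straight away, since the analyser's reagents are designed for whole blood. Plasma won't restore lost peroxidase, so expect the shift to remain.

If you're measuring granule enzymes, also assay the wash supernatants, since some activity will leave along with the myeloperoxidase.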